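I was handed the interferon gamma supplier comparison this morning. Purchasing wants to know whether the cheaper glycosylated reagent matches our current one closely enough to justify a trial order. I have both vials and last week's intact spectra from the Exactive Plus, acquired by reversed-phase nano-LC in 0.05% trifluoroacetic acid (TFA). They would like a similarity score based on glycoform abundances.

Any score I calculate now could partly measure how much TFA stuck to each protein. I'll look for satellites at n × 113.993/z, for one to three adducts at charge z, and divide their intensity by the parent's.

My instinct is to raise the in-source collision voltage, but even 100 V may achieve nothing here. What I need is fresh injections with All Ion Fragmentation at 10 eV, since the collision cell can take adducts from around a third down to a few percent. That isn't established across proteins, so I'll test each setting on and off in triplicate.

Could I just halve the TFA, or mix in difluoroacetic acid? Both would leave adducts. Complete replacement with 0.05% difluoroacetic acid, plus the collision cell, should clear nearly all of them, provided I can tolerate poorer separation. I'd then reselect charge states and use 96.002 for satellites.

I also need to rule out increased sialic acid loss at 291.095 Da. Only then will I score the suppliers, using clean, reproducible glycoforms with tentative compositions.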